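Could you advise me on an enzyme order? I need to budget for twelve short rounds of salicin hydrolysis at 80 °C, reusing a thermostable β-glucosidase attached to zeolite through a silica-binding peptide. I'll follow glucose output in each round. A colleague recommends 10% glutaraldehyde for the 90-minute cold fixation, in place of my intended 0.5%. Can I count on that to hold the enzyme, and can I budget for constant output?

Yes, count on it to hold the enzyme, but budget for declining output. The 10% treatment leaves no detectable elution in betaine, which detaches the peptide, while your intended dose would leave about half removable. After a dozen short rounds at 80 °C, expect roughly half the original activity. That is better than uncrosslinked enzyme manages.

Prepare units of about 20 µg of enzyme on 5 mg of zeolite, washed in 50 mM phosphate, pH 6. Suspend each in a mixture of 60 µL of buffer and 40 µL of 25% glutaraldehyde. Turn them for 1.5 hours at 4 °C, and follow with three 500 µL washes. Some clumping is normal.

Confirm your batch with 1 M betaine at pH 6, since buffer cannot distinguish good fixation from poor. Apply 100 µL for five minutes at room temperature, three times, and assay liquid and solid. An unfixed control should lose its enzyme and your batch should retain it.

Use the verified particles to calculate the enzyme needed for your target rate, then order about double so that round twelve can still reach it.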